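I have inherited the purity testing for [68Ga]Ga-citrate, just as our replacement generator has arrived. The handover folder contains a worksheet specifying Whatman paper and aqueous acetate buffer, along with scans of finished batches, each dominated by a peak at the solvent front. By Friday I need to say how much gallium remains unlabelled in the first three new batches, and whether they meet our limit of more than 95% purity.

What would unlabelled gallium look like by itself? Nothing in the folder tells me. On paper in acetate it can split, with some near Rf 0.2 and some at 0.95, directly under the citrate. Product scans would never expose that. I don't know the migrating fraction, but if it were half, 8% free gallium would read as 4% and I would pass a bad batch.

The main job is therefore to move to iTLC-SG, where I expect free gallium at 0.1 and product at 0.9. Other laboratories have had mixed results, so my own controls must decide.

1. I will make the buffer with 1.36 g sodium acetate trihydrate, 0.58 mL glacial acetic acid and 100 mL water.
2. I will spot a few microlitres of eluate and product on separate strips and develop them over 8–10 cm. I need a lone eluate peak near the origin and an empty product region on that strip.
3. If that fails, I will try iTLC-SG in methanol/acetic acid (9:1), or paper in acetone/glacial acetic acid (3:1), with fresh controls.
4. I will run the batches exactly like the controls and divide each scan at the baseline between the control peaks, around Rf 0.5.
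5. After correcting for background and decay, I will calculate 100 × product counts / total counts and compare it with our limit.
6. I will develop another iTLC-SG strip per batch in acid-citrate-dextrose solution A. Free gallium and product both move to the front, so 100 × origin counts / total counts gives colloid. It should already be among the acetate strip's origin counts, so I won't subtract it twice.

If I spike a batch with eluate to test recovery near the limit, spare citrate may bind the added gallium. Low recovery alone would therefore not convince me that the separation had failed.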